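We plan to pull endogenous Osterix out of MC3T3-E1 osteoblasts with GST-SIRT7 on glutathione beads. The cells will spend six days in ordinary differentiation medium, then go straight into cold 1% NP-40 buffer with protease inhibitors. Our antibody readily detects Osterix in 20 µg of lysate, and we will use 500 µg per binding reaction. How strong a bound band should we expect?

Consider what happens to your prey before you collect it. You are fishing with an enzyme, in material where the same activity has been at work for days. Enzymes often hold their substrates more tightly than their products, so a cell can be full of the right protein while containing very little of the form that sticks.

Here the osteoblasts' own sirtuins have probably removed the acyl groups that SIRT7 recognises on Osterix. Your antibody reports total protein, so the input will give no warning. Expect a strong input band and a faint or absent bound one, which could easily be misread as showing that the proteins don't interact.

Block deacylation while the cells are still alive, since an inhibitor added at lysis can't put back what has gone. Give half the dishes 10 mM nicotinamide for the final 24 hours, and give the rest vehicle. Incubate 500 µg of each lysate with 30 µg of bait overnight at 4°C, without added NAD⁺, and wash five times. Run both on GST-only beads as well.

Judge each bound band against its own input, because treatment may alter the amount of Osterix. The evidence is only qualitative, so I can't offer a fold change, but expect capture to go from faint in the vehicle dishes to detectable in those given nicotinamide.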